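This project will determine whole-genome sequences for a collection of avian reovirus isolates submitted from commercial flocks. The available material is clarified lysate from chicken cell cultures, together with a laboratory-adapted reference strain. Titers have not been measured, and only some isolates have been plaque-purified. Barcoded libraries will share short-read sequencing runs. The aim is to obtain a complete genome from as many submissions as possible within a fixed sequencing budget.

Host rRNA depletion will be mandatory. Capto Core 700 and reovirus-targeted single-primer amplification alone let abundant host RNA through, generally leaving field isolates with 1–5% viral reads. Including depletion usually yields a viral majority.

Lysates will receive two resin treatments, and RNA will be extracted from the unbound fraction. It will be hybridized with DNA probes for chicken 18S, 28S and mitochondrial RNAs, treated with RNase H followed by DNase I, and purified on beads. Only then will reverse transcription, amplification and library construction proceed.

Each isolate will be allotted 200 × 23,500 / (usable read length × filter pass fraction × viral fraction) raw reads, plus a margin for pooling error. We will assume a viral fraction of 0.5 for plaque-purified isolates and 0.1 otherwise. As these values have a small evidence base, pilot mapping of field isolates to host and virus will refine them. The reference strain will be excluded from this estimate because adapted strains can mask host carryover.

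Host-filtered de novo assemblies must contain ten individually well-covered segments totaling about 23.5 kb. Divergent duplicate segments will be investigated as possible mixed strains.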